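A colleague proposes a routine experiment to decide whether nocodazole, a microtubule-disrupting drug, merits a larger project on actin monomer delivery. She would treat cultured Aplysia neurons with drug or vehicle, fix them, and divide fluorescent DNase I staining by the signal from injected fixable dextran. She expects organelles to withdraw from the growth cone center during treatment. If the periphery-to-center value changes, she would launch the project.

Add a live-extracted sister coverslip to both the drug and vehicle groups before making that decision. In cultured Aplysia growth cones, extraction eliminates most DNase I staining at the periphery but a smaller proportion in the center. Dextran accounts for thickness and leaves this residual in the measurement. Should the residual shift along with the organelles, her value could change with no change in soluble monomer.

For each group, she should fix one coverslip first and expose another, still alive, to 1% Triton X-100 in cytoskeleton-stabilizing buffer (roughly 1000 mOsm) for 3–5 minutes before washing and fixing. All receive 5 µg/mL DNase I and the same imaging settings. Dividing background-subtracted extracted means by fixed-first means gives a residual fraction for each region under each condition.

If the fractions are small or equal throughout, she can use her planned ratios. Otherwise, she should present them with the ratios and repeat with longer extraction and a mitochondrial marker that withstands detergent, subtracting nothing that is still washing out. She should commit to the project only if the drug effect survives these checks.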